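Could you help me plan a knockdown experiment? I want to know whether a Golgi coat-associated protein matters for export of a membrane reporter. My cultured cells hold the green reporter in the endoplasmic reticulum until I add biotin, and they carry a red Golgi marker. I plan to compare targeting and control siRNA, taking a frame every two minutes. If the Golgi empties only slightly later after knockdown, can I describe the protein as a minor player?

A small delay would not justify that description yet. In HeLa cells, the sorting adaptor AP-1 looks nearly dispensable for GPI-anchored cargo exit, but its knockout clearly slows exit when microtubules are absent. Your protein need not follow suit, so find out directly.

Set up four dishes, giving each siRNA either vehicle or 10 µM nocodazole to dismantle microtubules. Begin four hours before biotin and leave the drug in. Include 100 µg/mL cycloheximide with the biotin everywhere, then record for two hours. Nocodazole scatters the Golgi, so use your red channel to capture all the stacks.

Time the fall from peak to half-peak, or give the fraction retained if nothing leaves. Score arrival separately so that slow filling isn't mistaken for slow emptying. Divide the knockdown half-time by the control half-time within each treatment. The drug comparison counts only if its controls still export.

Keep the ordinary result if that ratio does not rise and the carriers look normal. If it rises, or intact knockdown cells sprout excess tubules, present both treatments and investigate cargo sorting next.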